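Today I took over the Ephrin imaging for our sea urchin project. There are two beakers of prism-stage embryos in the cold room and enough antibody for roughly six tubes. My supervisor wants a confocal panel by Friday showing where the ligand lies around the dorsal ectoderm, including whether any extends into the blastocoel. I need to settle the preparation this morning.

My images will show whatever fixation leaves behind. Methanol and routine seawater or buffered formaldehyde leave convincingly stained ectoderm but lose its basal cytonemes, the fine projections carrying most Ephrin signal. To keep those, I'll remove the seawater and fix for 20 minutes in cytoskeleton-stabilizing PEM (100 mM PIPES, 5 mM EGTA, 2 mM MgCl₂, pH 6.8) with fresh 4% formaldehyde, using at least 20 volumes. Since these quantities are only customary, phalloidin must show me long basal threads in spare embryos before I open the antibody.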